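Dear colleague,

When a simulated neural network fails after its connection strengths are scrambled, a hurried reader concludes that learned wiring was essential. Yet scrambling can also deprive heavily driven cells of inhibition, probably upsetting their firing. An untrained network with matched excitation and inhibition can recover almost all the benefit. An intervention that breaks two things makes the one you were thinking about seem indispensable.

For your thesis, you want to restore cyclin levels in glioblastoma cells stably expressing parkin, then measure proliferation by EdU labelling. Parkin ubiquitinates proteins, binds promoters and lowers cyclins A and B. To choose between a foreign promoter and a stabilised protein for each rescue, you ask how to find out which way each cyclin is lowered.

You may reach for a catalytic-cysteine mutant, but that would be your version of scrambling. Ligase activity is the wiring you mean to test, and repression is the balance disturbed along with it. C431S impairs repression of both cyclin mRNAs, and other substitutions probably share the problem. You would overestimate degradation and might spend months needlessly stabilising a protein.

Keep the catalytic site and move parkin away from DNA with an N-terminal nuclear export signal. Confirm the shift by fractionation and imaging, then compare transcripts and proteins against vector and expression-matched wild type. Expect both transcripts to recover while only cyclin B protein stays low. If so, try a foreign promoter for cyclin A, and measure cyclin B's half-life before deciding whether it also needs stabilising.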